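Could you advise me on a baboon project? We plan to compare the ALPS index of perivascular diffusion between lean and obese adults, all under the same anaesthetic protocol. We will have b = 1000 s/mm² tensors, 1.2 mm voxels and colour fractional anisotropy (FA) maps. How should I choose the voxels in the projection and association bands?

Anaesthesia is the usual worry, but your groups share a protocol. I would ask instead whether tissue structure feeds your score, since any such contribution gets credited to the property under study. Heat-set legume gels can test soft, probably because of trapped bubbles, and be blamed for a weak protein network.

Your hidden structure would be axons running left to right, the direction that ALPS treats as perivascular. Whichever group has more would look healthier.

In people, these crossings raise the index even where voxels look purely blue or green and FA is normal. I suspect the same in baboons. Divide the middle tensor eigenvalue by the smallest (λ2/λ3), and black out the colour map above about 1.8. That cutoff is empirical and human, so check that it darkens known crossings and spares coherent tracts in pilot animals. Then fix it, and place your regions, blinded, entirely within the surviving blue and green.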